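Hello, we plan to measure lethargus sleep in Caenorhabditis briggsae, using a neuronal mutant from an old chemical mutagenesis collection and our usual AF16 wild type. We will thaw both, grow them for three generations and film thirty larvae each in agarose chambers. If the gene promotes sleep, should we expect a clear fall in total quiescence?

You would be comparing two lineages and reading the outcome as the effect of one gene. Established stocks carry unadvertised changes, which can be mistaken for the biology being tested. A standard mapping strain of bread mold, for instance, largely lacks its species' habit of mutating repeated DNA, probably through a broken gene, and so drags down estimates of the normal rate.

Your mutant's other changes could deepen a sleep deficit or erase it, so normal totals would not clear the gene. I don't know that your stock is affected, but the C. elegans stock-center ceh-17(np1) strain is. It carries fln-2(ot611), and that allele or another variant hides reduced quiescence until the strain is outcrossed.

Testing for that particular allele won't help in your species. Backcross to your AF16, genotyping for the target mutation, then film wild type, original and outcrossed animals together. Also ask whether sleep bouts grow longer after longer motion bouts, if they do in AF16. In ceh-17 worms, that test exposes a defect even when totals look normal.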